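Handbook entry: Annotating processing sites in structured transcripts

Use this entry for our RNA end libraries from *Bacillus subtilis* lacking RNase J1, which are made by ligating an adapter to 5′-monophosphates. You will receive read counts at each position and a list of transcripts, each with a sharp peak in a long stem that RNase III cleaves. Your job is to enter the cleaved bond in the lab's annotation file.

1. Identify the end chemistry, because it determines how to read the peak. In this strain, 5′-hydroxyl products of EndoA or the glmS ribozyme become ligatable by losing two nucleotides, so their peaks lie 2 nt downstream of the cut. RNase III leaves a monophosphate directly, so that concern does not apply here.
2. Take each peak as the first nucleotide after the cut, because the adapter joins the original end.
3. Record the bond immediately upstream of that nucleotide. Apply no offset, since shifting would spoil a correct coordinate.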